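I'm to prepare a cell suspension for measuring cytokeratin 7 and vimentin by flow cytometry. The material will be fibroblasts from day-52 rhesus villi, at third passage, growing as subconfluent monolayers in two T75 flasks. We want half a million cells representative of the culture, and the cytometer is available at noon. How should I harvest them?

I'll be describing a population from whichever cells I detach. That goes wrong if one kind lets go promptly while another stays put and gets discarded. Minced villi of this age behave that way: three mild trypsin rounds give a meagre, mixed harvest, and most useful trophoblasts emerge in rounds 4–8.

But that requires a reservoir of unreleased cells. Mine will be a single layer of fibroblasts on plastic, all exposed to enzyme, and routine trypsinisation lifts essentially the whole layer within minutes. Their placental origin gives me no reason for serial digests.

I'll rinse with calcium- and magnesium-free PBS, add 2 mL of 0.05% trypsin–EDTA per flask, and incubate at 37 °C until the cells lift, usually three to five minutes. Then I'll add serum-containing medium, combine the flasks and count. That single harvest can be fixed, permeabilised and stained for noon.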